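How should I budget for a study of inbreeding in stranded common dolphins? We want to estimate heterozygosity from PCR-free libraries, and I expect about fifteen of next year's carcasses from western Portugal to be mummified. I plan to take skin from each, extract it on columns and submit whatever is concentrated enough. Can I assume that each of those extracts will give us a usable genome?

No, because your final sample size also depends on fragment length, which concentration does not predict. Skin from mummified dolphins gives more and purer DNA, but frozen muscle gives longer pieces and passes the integrity requirements for PCR-free libraries more often. Skin's harsher processing may account for some of that gap.

Cut plenty of muscle from below and behind the dorsal fin, including deep layers, and bag it for storage at −20 °C. Keep backup skin in 96% ethanol.

Results differ between labs, so set aside money for a check on your first few carcasses. Store each tissue both frozen and in ethanol, extract with equal digestion times, and compare by gel and a long cetacean-specific PCR. Continue with frozen muscle unless another combination amplifies long dolphin DNA better.

Even muscle may miss standard whole-genome requirements, so do not promise fifteen genomes. Budget for sizing every extract, making PCR-free libraries from those that qualify, and trying degraded-input libraries for the remainder.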